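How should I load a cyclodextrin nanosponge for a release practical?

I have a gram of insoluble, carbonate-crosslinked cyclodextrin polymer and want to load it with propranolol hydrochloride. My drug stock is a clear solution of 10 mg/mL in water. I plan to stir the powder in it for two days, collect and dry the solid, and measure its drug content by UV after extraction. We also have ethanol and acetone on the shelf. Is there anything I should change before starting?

Stir the polymer in your aqueous stock, just as you planned. Water becomes a poor loading medium when a drug barely dissolves in it, probably because undissolved crystals cannot enter the network. That is when a concentrated ethanol soak can raise loading substantially. Your stock is already clear at 10 mg/mL, so all the drug is available, and ethanol would weaken cavity binding without solving any supply problem. Collect the solid, dry it and assay it as usual. Report 100 × drug mass / carrier mass, and say which denominator you used.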